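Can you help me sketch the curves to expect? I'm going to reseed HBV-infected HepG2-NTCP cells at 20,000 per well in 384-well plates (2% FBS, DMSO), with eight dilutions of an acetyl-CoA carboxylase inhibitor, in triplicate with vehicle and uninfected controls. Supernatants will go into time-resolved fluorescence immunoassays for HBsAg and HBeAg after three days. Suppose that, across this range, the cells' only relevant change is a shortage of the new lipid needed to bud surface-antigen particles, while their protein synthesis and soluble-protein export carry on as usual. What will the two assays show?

The two antigens leave the cell in different ways. HBsAg is a membrane protein, released mostly as lipid-containing subviral particles that bud into the secretory pathway. HBeAg is processed from precore and exported as a soluble protein. A shortage of lipid for budding therefore affects the first without having to affect the second.

Toxicity could also lower HBsAg, if the inhibitor left fewer or sicker cells. To mimic a secretion block, it would have to reduce protein output substantially, and that would pull HBeAg down too. Your assumption of normal synthesis and soluble export excludes this across the range. In the real plate, HBeAg will provide a useful check on it.

The other consideration is antigen that escapes before the lipid shortage develops. Reseeding removes most previously secreted antigen, but existing lipid stores and the serum may support some early budding, and those particles will remain in the three-day supernatant. This could leave a floor under the HBsAg curve. It would hide the effect only if budding continued almost normally for most of the incubation, which is unlikely if lipid is limiting as you suppose.

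Plotting background-subtracted signal as a percentage of vehicle against log concentration, draw HBsAg starting near 100% and falling in a roughly sigmoidal curve, possibly levelling off above the uninfected background. Draw HBeAg as a flat line near 100%, with uninfected wells at background in both assays. The HBsAg-to-HBeAg ratio will fall with dose. The midpoint and depth of the decline have to be measured, and you'll see both plateaus only if your eight dilutions span the active range.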